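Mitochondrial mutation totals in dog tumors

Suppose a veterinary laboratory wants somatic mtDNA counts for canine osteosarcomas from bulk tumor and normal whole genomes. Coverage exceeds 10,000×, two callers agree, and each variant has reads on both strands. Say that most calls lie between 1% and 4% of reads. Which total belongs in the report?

Default to the total above 5%. In human tumor genomes, calling down to 1% can bring in excess T>G substitutions, possibly artifactual, despite the same safeguards. That is reason to check in dogs.

Plot substitution spectra by strand for 1–5% and for above 5%, separating out the canine control region. If they match, include the lower calls and confirm the important ones in an independent library. If the lower band shows more T>G or loses strand bias, or the comparison is impossible, report the count above 5% and state that cutoff.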